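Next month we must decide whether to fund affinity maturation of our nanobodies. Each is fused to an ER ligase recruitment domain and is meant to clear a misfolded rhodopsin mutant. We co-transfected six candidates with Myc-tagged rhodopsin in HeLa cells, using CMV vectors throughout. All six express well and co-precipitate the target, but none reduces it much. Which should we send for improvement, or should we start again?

Retest all six with rhodopsin under a weaker promoter, such as SFFV U3, before spending anything on affinity. They already bind. CMV may be producing more target than the cell can ubiquitinate and extract, a bottleneck that tighter binding would not relieve.

Keep the fusions under CMV at one dose while varying the new rhodopsin plasmid from 50 to 500 ng per well of a six-well plate, with total DNA fixed. Score each condition by dividing rhodopsin's with-fusion/without-fusion ratio by that of an unrelated Myc protein in an identical vector. Settle on the least rhodopsin you can quantify confidently, where further reductions leave the score unchanged.

Next, run fusion dose curves. Favor candidates that work at modest expression, since high ratios can sacrifice selectivity, and confirm the leaders by a chase. Consider redesign if all fail while a known sensitive substrate and its effector work alongside them.

The promoter effect rests on narrow evidence. If scores match your CMV results throughout, your original assessment stands.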